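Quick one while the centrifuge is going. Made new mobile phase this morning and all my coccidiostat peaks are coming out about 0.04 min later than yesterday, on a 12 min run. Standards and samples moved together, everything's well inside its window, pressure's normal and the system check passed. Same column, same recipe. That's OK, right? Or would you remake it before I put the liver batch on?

Yes, that's fine, and I wouldn't remake it. A shift of 0.04 min is under three seconds, which is ordinary for fresh mobile phase, where tiny differences in composition or pH move things slightly. Your standards and samples moved together, the pressure is normal and the system check passed.

Use today's standards as the retention reference, note the new mobile phase in the log as usual, and put the liver batch on.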